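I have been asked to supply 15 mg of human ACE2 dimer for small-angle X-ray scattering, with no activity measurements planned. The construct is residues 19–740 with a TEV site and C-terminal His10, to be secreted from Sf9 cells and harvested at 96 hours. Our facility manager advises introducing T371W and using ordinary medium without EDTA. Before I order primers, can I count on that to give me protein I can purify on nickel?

Yes. The fix is established for exactly this construct, host and harvest time, and it gives around 10 mg/L.

If I left the sequence alone, the cells would secrete ACE2 perfectly well, but the enzyme would spend the culture period removing its own His tag. It is a zinc carboxypeptidase, and my tag sits at the end it attacks. I would get a thin nickel eluate and a faint anti-His band, and probably blame my baculovirus stock.

The tryptophan obstructs the substrate pocket, so the tag survives. The protein still dimerizes, which is what my scattering experiment requires. I should avoid calling it catalytically dead, because a trace of activity persists.

I am not going to add EDTA for extra safety, as it pulls even the mutant down to 1 mg/L or below. It belongs to the alternative route for active enzyme, in which wild type is grown with 1 mM EDTA and given zinc back before assay.

I will order the primers and grow 2 L of T371W in plain medium.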